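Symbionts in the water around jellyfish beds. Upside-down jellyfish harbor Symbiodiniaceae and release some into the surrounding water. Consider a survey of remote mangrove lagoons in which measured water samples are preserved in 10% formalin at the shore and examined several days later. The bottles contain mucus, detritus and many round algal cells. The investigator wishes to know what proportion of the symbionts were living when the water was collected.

Everything in the bottles is now dead, so a viability dye might seem pointless and counting undamaged cells the only option. Yet cells can die without visibly breaking down, and such counts probably exaggerate viability by an unknown amount. A better signal appears to survive preservation. Symbiodiniaceae placed alive in 10% formalin reportedly still resist brief staining with trypan blue, while previously dead cells absorb it. The existing bottles can thus be scored as follows.

1. Prepare controls, since the supporting evidence is narrow. Isolate symbionts from fresh host tissue, kill a portion with heat, and fix healthy, killed and mixed portions. Store and process them like the survey samples. They should read brown, blue and in the known ratio, respectively. Use them to tune homogenization and staining, and retreat to reporting intactness only if they will not separate.

2. Note each bottle's water and fixative volumes. Homogenize for about five seconds under fume extraction, then collect the filtrate through successive 120 µm and 20 µm meshes.

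3. Combine 300 µL of filtrate with 200 µL of 0.4% trypan blue, giving 0.16%. Allow five minutes for every aliquot.

4. Perform eight hemocytometer counts with a 20× brightfield objective. Recognize symbionts as round cells of about 6–12 µm with visible organelles and a conspicuous pyrenoid or accumulation body, confirming at greater magnification.

5. Classify each by color. Golden-brown means alive at fixation, and blue means already dead. The live fraction is brown/(brown + blue).

6. For live density, multiply the chamber concentration of brown cells by the combined fixative and stain dilution. Average over independent samples. Bottles without detectable symbionts contribute zero density but no fraction.

This behavior should not be assumed for other plankton in the bottles, other preservatives or prolonged storage. Whether the symbionts could multiply is a separate question that requires unpreserved water.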